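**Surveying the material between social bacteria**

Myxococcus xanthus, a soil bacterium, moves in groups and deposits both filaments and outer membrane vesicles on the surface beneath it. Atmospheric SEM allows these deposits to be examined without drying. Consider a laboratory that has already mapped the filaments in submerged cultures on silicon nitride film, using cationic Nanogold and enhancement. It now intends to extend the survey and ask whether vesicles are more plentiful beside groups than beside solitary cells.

The target has changed from filaments to vesicles, while the stain has stayed the same. Enhanced gold is adequate for filaments and cell outlines, but it can leave vesicles too faint to score, most likely because little metal accumulates on each. Apparently bare film may therefore hold many of them. The remedy is to follow the gold with a modified NCMIR stain, which deposits two rounds of osmium in the membrane and reinforces them with uranium and lead.

Preparation occupies two days and requires a fume hood. Treatments are at room temperature except where noted. An asterisk calls for washing afterward in distilled water, initially three times for three minutes.

| Step | Treatment | Duration |
|---|---|---|
| 1 | Fix in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, then rinse. | 30 min |
| 2 | Label with 6 µM cationic 1.4 nm Nanogold.* | 20 min |
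| 3 | Enhance the gold.* | 10 min |
| 4 | Wash in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4. | Untimed |
| 5 | Stain with 2% osmium tetroxide and 1.5% potassium ferricyanide in the same buffer.* | 20 min |
| 6 | Bridge with filtered 1% thiocarbohydrazide.* | 20 min |
| 7 | Restain with 2% aqueous osmium tetroxide.* | 30 min |
| 8 | Hold in 2% aqueous uranyl acetate at 4 °C.* | Overnight |
| 9 | Finish with 0.4% lead citrate.* | 2 min |

Specimens are viewed at 30 kV and up to about 20,000×, under approximately 10 mg/mL glucose as a radical scavenger. Counts are expressed both per cell and per 100 µm². They cover a layer roughly 2–3 µm deep, so total release must be determined separately from supernatant.

The benefit is documented only qualitatively, in a different species. Purified Myxococcus vesicles, prepared with and without counterstain, provide a local test. A stained dish of medium identifies precipitates, and negative-stain TEM confirms budding.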